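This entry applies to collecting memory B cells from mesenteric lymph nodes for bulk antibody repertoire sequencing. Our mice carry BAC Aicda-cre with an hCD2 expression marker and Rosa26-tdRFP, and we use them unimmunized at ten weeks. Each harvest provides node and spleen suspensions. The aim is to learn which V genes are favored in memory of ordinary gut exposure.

1. Stain each pilot animal's spleen first. Record the RFP⁺ fraction of transitional T2 cells (b) and mature non-germinal-center cells (f). Cre can fire during development without detectable hCD2, which Cre-negative controls cannot show.
2. Calculate b/f. If labeling is stable and survival equal, this approximates the developmental share of mature splenic labeling. Near one, color alone barely selects memory. Labeled naive cells lose CD93 and recirculate, so expect them in nodes too.
3. Gate live, single CD3⁻CD19⁺B220⁺CD138⁻ node cells, then CD93⁻CD43⁻, CD38⁺GL7⁻ and RFP⁺hCD2⁻ cells. This is only a parent gate, because naive repertoires could still dominate it.
4. Collect IgM⁻IgD⁻ cells, preferably confirmed as IgA⁺ or IgG⁺. This step matters most, since switching is separate evidence of activation. Record that unswitched memory is sacrificed.
5. Pool animals when yields are low, because loosening the gate readmits naive cells.
6. Compare the fraction of mutated JH4 intron sequences with unlabeled naive and germinal center cells to confirm enrichment.

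Laboratories disagree on this background, so repeat the pilot for each driver, reporter and age.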